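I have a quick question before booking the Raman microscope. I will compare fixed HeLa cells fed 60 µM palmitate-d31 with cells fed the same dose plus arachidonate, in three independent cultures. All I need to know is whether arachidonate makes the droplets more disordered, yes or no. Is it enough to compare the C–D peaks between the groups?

Measure the width and position of the peak near 2100 cm⁻¹ in both groups, keeping temperature, instrument settings and baseline treatment identical. Disorder broadens this band and raises its wavenumber, so those two changes together answer your question.

Standards matter when you fit droplets to an order scale, where oleic/palmitic-d31 blends miss the palmitate-loaded shape and DOPC/DPPC-d62 phospholipids are the better choice. You want only a direction, which requires no reference mixture. Average the droplets within each culture and compare the treatments directly.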